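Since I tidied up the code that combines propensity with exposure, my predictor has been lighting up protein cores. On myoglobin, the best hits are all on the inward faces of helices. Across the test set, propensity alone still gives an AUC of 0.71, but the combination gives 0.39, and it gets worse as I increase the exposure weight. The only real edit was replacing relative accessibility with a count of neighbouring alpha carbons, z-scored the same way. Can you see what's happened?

Your exposure term almost certainly has the wrong sign. Relative accessibility rises with exposure, whereas a neighbour count rises with burial, and z-scoring preserves that direction. You're now rewarding buried residues, which explains both the inward helix faces and the AUC falling below 0.5 as the weight increases.

Negate the z-scored count before combining it with propensity. To confirm, correlate the raw count with your old accessibility values, which should give a strongly negative result. The count alone should also give an AUC well below 0.5, becoming one minus that value when flipped.

Then refit the weight on your training set, since the two measures aren't exactly interchangeable. A radius of about 10 Å is a sensible starting point for the count, and if the corrected version still trails your old one, go back to relative accessibility.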